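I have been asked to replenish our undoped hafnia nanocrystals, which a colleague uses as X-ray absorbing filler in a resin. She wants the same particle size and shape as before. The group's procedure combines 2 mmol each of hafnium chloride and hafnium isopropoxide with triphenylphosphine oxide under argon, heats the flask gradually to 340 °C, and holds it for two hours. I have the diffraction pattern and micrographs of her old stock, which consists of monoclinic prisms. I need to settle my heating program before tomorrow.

The phase and shape of hafnia nanocrystals can depend on how hot the solvent is when the precursors meet it. In trioctylphosphine oxide, a gradual climb to 340 °C produces monoclinic rods, apparently because nucleation starts partway up, where growth favors one axis. Anyone wanting tetragonal dots from that solvent has to heat it alone to 340–390 °C and then drop in the premixed solids.

Our procedure, though, uses triphenylphosphine oxide. That solvent yields monoclinic prisms either way, and adding the precursors hot makes essentially no difference to their size or shape. Those prisms are also exactly what my colleague wants. I would gain nothing by opening a very hot flask and coping with a sudden burst of vapor.

I will therefore follow the procedure as written. I will weigh the precursors in the glovebox, combine them with the solvent, ramp to 340 °C under argon in the hood, and hold for two hours. After washing the product, I will compare its diffraction pattern with the old one and measure a few hundred particles to confirm the match.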